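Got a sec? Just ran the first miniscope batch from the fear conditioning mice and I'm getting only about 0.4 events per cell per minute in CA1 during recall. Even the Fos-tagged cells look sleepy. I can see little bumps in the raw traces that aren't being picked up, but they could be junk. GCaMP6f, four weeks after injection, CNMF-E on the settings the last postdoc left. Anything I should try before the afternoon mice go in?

Yes, check the acquisition, since that's the only part you can't redo. Spend five minutes on a home cage recording to confirm sharp cells, a firm baseplate, at least 20 frames per second and a bright but unsaturated image. If that looks fine, run the afternoon mice with the same acquisition settings and keep the raw videos. Don't test in the conditioning context, as you could start extinction.

Your rate is lowish but plausible for CA1 during recall. Given the bumps, my first suspect is a strict inherited event threshold. On a few minutes of data, try lowering the minimum event size (smin or s_min) to about three times the noise, and check that the frame rate matches any downsampling and the decay is around 0.4 to 0.7 seconds. Leave min_pnr and min_corr unless whole cells are missing.

Real bumps rise quickly, decay slowly and light up the cell's footprint in the background-subtracted movie. Junk tends to follow motion or appear across neighbours. Running the same detection on inverted, detrended raw traces gives a rough false positive rate.

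The other likely cause is freezing, which lowers CA1 activity, so compare moving and freezing periods. Tagged cells needn't be busy either, and GCaMP6f misses many single spikes. If the bumps stay ambiguous, keep the conservative threshold and report a looser one alongside it.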